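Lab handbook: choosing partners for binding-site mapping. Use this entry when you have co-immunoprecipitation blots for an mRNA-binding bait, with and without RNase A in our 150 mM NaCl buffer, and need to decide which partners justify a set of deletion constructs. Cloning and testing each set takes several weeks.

1. Keep RNase-resistant candidates provisional. Compact particles can protect RNA from even 100 µg/mL RNase A in our buffer, so you might unknowingly map an RNA-binding domain.
2. Repeat that dose at 150, 450 and 600 mM NaCl before immunoprecipitating, because salt can expose hidden RNA. No universal threshold is established.
3. Include undigested tubes at every concentration, since salt alone can break associations.
4. Compare partner/bait within pairs, and drop candidates that RNase releases.
5. Prioritize those retained throughout, which are probably protein-mediated, although possibly indirect.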